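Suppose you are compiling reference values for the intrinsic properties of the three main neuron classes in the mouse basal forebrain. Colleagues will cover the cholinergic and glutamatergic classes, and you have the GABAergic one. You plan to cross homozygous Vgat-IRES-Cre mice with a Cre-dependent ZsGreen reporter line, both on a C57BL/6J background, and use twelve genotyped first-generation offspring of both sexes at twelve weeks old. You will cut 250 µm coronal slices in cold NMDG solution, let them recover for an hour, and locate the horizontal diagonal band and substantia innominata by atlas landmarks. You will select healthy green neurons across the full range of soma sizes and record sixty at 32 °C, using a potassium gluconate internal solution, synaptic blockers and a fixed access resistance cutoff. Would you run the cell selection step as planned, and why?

A green soma tells me that Cre was active from the Vgat locus at some point in that cell's history. With a knock-in driver I expect that to follow the native gene well, and using first-generation offspring avoids a reporter recombined in the germline of a parent carrying both alleles. Choosing healthy cells may favor robust types, but NMDG cutting helps survival at this age, and damaged cells would give useless reference values anyway.

Does Vgat expression place a neuron in my class and outside my colleagues' classes? Overlap with glutamatergic cells should be small here. However, many basal forebrain cholinergic neurons also express the vesicular GABA transporter and can release GABA alongside acetylcholine. Even weak or transient expression can switch the reporter on permanently, so they could be as bright as any other cell, although labs report mixed results on how often such crosses label them. They are intermingled with my targets in both the horizontal diagonal band and substantia innominata, where atlas landmarks cannot separate them.

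They are probably a minority of green cells, but they tend to be large, and deliberately covering the full size range could enrich for them. Their slower firing, broader spikes and long afterhyperpolarizations would shift my averages and widen my ranges, perhaps suggesting a slow GABAergic subtype. Our table would then count the same population under two names and understate the difference between classes. Neither synaptic blockers nor the access resistance cutoff would help, since these would be perfectly good recordings.

Avoiding large somata would discard the large noncholinergic GABAergic neurons, including parvalbumin projection cells, that belong in my sample. Rejecting cells by firing pattern would mean selecting on the properties I am supposed to measure. I need an independent marker.

I am confident that the overlap exists, though unsure how many of my sixty cells it would affect, so I would amend the selection step. I would still patch green neurons of all sizes, but fill each with biocytin and stain for choline acetyltransferase, continuing until I had sixty recovered cells that were clearly negative beside well-stained neighbors.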